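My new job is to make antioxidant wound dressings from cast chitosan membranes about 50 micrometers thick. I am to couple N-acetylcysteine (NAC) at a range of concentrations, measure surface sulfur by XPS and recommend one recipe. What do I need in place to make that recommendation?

Simply recommending the most sulfur-rich membrane could mean recommending an eroded one. Ultrathin chitosan on gold tolerates 4 mg/mL NAC at pH 6.5, but thins in stronger baths, with or without a sulfur jump. I have no metal to collect sulfur and far more polymer, yet that does not guarantee survival.

I will check every complete bath's pH and compare dry thickness and mass with pieces given buffer alone or coupling reagents alone. After eliminating recipes that lose more material than buffer does, I will recommend the one with the most free thiol at 164–165 eV.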